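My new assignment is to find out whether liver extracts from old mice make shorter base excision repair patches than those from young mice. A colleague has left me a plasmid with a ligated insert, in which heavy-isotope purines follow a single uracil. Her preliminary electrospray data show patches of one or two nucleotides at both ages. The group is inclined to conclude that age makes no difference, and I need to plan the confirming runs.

I should test both ages on supercoiled as well as relaxed plasmid before accepting that conclusion. Ligation leaves circles relaxed, and in frog egg extract that hides most long patches. If liver behaves similarly, an age difference could lie entirely in products we never see. The evidence is sparse, and human extract seems only modestly affected, so I cannot assume either outcome.

Half the stock will get gyrase and ATP for about three hours at 37°C, and half a mock incubation. I will phenol-extract and precipitate both, then check them on a gel without intercalator. Each extract will receive each form, with the lesion uncut, starting near 150 nM plasmid and 1.5 µg/µl protein. A time course will establish completion, and I will try a second protein concentration.

For each condition, I will divide each product's peak height by the total for all repair products. I also want a GC-poor downstream sequence and a separate upstream-labeled substrate, since our construct could miss replacement on either count. Any claim about age will specify the conditions tested.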